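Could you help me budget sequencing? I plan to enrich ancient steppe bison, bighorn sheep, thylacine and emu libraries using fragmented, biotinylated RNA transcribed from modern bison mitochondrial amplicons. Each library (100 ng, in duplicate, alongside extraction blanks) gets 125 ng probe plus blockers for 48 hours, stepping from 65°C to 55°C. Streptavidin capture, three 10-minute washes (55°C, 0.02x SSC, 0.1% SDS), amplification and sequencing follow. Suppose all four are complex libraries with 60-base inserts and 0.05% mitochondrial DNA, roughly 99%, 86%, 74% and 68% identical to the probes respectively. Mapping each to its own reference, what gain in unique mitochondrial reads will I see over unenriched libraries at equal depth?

As rough planning figures, expect a few hundredfold gain for steppe bison, tens to perhaps a hundredfold for bighorn, and anything from little gain to a few tens of fold for thylacine and emu. The last two need a pilot before you commit a budget.

Unenriched libraries give 500 mitochondrial reads per million. A 200-fold gain would give 100,000, or about 360-fold mean coverage before duplicate removal. Unique gains will shrink as you exhaust the captured molecules.

The uncertainty comes mainly from your washes. An average 60-base insert carries about 1, 8, 16 and 19 mismatches respectively, and each percent of mismatch lowers melting temperature by roughly 1°C. At 55°C, 0.02x SSC is stringent even for well-matched short hybrids, so typical thylacine and emu fragments will wash off, however long you hybridise.

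Divergence is uneven, though. Conserved stretches, especially in the 12S and 16S rRNA genes and some tRNAs, should still be captured. Those two species could therefore show respectable total enrichment with reads piled into a few regions and little gain elsewhere. Bighorn should be less patchy, and bison the most even.

Sequence about a million reads per library first, comparing your wash with a gentler one, such as 1x SSC at 50°C. Budget from duplication rate and breadth of coverage. If you need complete thylacine and emu mitogenomes, allow for marsupial and ratite probes.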